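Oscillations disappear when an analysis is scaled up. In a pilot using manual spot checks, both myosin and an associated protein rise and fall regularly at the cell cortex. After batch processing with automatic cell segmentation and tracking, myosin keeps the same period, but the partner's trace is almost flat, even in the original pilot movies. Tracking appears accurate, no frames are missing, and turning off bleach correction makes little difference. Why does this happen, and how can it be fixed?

My best bet is that the pipeline averages over the whole cell, whereas your manual checks sampled small patches of cortex. If the partner gathers into pulses from the surrounding cortex, as myosin phosphatase can, local gains cancel against losses and the cell mean barely changes. Myosin can survive the same averaging if it is recruited from outside the imaged plane.

The quickest test is to feed your original manual regions through the batch pipeline on one pilot movie, then enlarge them stepwise to the full cell outline.

- If the oscillation returns and then fades as the regions grow, spatial averaging is responsible. Keep the tracking, but detect pulses in the myosin channel and measure the partner there, in patches about 1 to 2 µm across. Just trimming off the junctions may not help, because a mask covering most of the cell still cancels most of the signal.
- If it returns but your spots lie outside the automatic mask, the mask is missing the partner. Eroded outlines easily exclude junctional signal, so measure an edge band and the medial cortex separately.
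- If it stays flat in identical regions, the processing differs. Check the channel assignment, z range, background subtraction and temporal smoothing. Deep projections bury weak cortical signal in cytoplasm, so use only the two or three cortical slices.

For the rerun, keep each patch the same size before, during and after its pulse, subtract background, and divide each channel by its own baseline. Align events on the myosin peak before averaging, because unsynchronized pulses cancel. Include a full period on either side so that you catch a partner that leads or lags. Keep the whole-cell trace too, since local oscillation with a flat total suggests redistribution.

Also run randomly placed patches as a control, since handpicked spots favor convincing events, and check a myosin-only sample for bleed-through. If pulse detection proves unreliable, fall back on a fixed grid of patches and cross-correlate the two channels in each.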